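Feeding acid and base into opposite sides of a shallow well is meant to move droplets by switching a surfactant on and off. The liquid does circulate, but it also circulates when no surfactant can form, possibly because the feeds differ in density.

Sequencing T-cell receptors is meant to track responses to a vaccine antigen. Receptor diversity does fall, but the viral carrier alone can lower it equally, perhaps through its own proteins or production residues. Both methods invite us to credit an ingredient for what its supply system does.

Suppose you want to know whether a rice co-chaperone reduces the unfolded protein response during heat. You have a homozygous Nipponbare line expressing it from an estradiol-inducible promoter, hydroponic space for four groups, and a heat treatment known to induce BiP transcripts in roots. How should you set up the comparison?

Switching this gene on requires a second intervention, which may move the readout independently.

| Case | Credited agent | What accompanies it | Revealing control |
|---|---|---|---|
| Well | Surfactant | Concentrated feeds | Feeds, with a precursor omitted |
| Vaccine | Antigen | Vector | Empty vector |
| Rice | Co-chaperone | Estradiol | Parent given estradiol |

If estradiol lowers BiP, the co-chaperone will look falsely protective. Estradiol can do this in Arabidopsis stressed by the metabolite MEcPP, even without an estradiol-responsive construct or any change in MEcPP. Whether it does so in heated rice needs testing.

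Give that test priority over unheated baselines. Heat all four groups: parent and transgenic line, each with estradiol or vehicle. An empty-vector line, if available, can replace the parent. Match doses and timing, begin treatment after germination, and credit the co-chaperone only with the difference between the two lines' responses to estradiol.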